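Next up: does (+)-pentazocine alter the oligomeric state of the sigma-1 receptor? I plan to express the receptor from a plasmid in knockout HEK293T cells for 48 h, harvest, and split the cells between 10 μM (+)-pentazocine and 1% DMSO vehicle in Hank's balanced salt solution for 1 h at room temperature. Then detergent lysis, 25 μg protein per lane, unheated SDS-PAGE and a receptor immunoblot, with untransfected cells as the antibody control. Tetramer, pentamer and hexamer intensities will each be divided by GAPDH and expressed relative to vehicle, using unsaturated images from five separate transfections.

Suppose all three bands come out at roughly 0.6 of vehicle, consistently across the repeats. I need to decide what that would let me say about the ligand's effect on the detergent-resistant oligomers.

Let's start with what we're dividing by. GAPDH corrects for loading, but doesn't tell us how much receptor is present, so three bands falling together could mean that we simply have less receptor. How much would we need to lose? About 40% in one hour, which corresponds to a half-life of roughly 80 minutes. Sigma-1 is a fairly long-lived membrane protein, and our cells are sitting in salt solution at room temperature, where synthesis and degradation are both slow. We also split the same transfected cells between treatments, so they start with equal expression. A change in total receptor is therefore very unlikely to explain an effect this large.

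Next, we should ask what survives to reach the gel. Detergent lysis and SDS dismantle some assemblies, while others persist because we don't heat them. Pentazocine could reduce the number of these assemblies in the cell, or shift the receptor into a form that comes apart more readily in detergent. Either would be a real ligand effect on the detergent-resistant population, so this only becomes a problem if we claim to have counted native oligomers.

With DMSO matched between the arms, we can say that 10 μM (+)-pentazocine for one hour reduces the detergent-resistant tetramer, pentamer and hexamer signals by about 40% in cells overexpressing the receptor. The likeliest reading is that it alters assembly or oligomer stability, with no evident preference among those three sizes. We can't tell from those bands alone where the receptor went, so we should look at the monomer, dimer and top of the same lanes before describing it as dissociation into smaller species.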